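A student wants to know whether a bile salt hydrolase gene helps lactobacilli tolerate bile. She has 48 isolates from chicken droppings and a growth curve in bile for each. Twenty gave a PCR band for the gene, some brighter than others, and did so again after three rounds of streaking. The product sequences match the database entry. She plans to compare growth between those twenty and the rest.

**1. What must she do first?** She must measure target copies per single-copy chromosomal gene by qPCR with quantified standards. Roughly one or more supports carriage, while about 0.001 or less indicates trace template. Finding the gene in each genome sequence also works.

**2. Why are her checks insufficient?** PCR detects traces that can outlast repeated streaking, and Sanger sequencing identifies DNA without establishing whose it is.

**3. How could this affect her comparison?** Noncarriers grouped with carriers would dilute any real growth difference, so she should assign groups after measuring.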